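Seeing only modest histone methylation in Chlamydia-infected control cells, you might decide that infection does little. Yet if their medium was replaced to add solvent, the feeding itself has suppressed some of the marks, possibly by resupplying the enzymes that erase them. Less remains for a test compound to reduce.

You might likewise dismiss killing by the kinase inhibitor IPA-3 as nonspecific, because its inactive relative PIR3.5 kills even more HL-60 leukaemia cells. But the relative has an unexplained toxicity that IPA-3 need not share. In each case, the reference has an effect that gets mistaken for background.

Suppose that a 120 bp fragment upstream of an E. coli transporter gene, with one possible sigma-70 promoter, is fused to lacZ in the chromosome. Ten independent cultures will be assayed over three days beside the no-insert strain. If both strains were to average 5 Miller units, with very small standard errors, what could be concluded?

The cases match in logic, though not in mechanism.

| Case | Reference | Its own contribution | Tempting error |
|---|---|---|---|
| Histones | Refed wells | Fewer marks | Understating the effect |
| Leukaemia | PIR3.5 | Extra death | Calling all killing off-target |
| Reporter | No-insert strain | Expression that an insert may remove | Declaring no promoter |

The fusion's 5 units could be all background, or, say, 2 of background and 3 from a promoter. Insertion can lower background that much, perhaps by reducing read-through, though the evidence is limited and other fragments may differ. Small errors cannot separate these accounts, so report "indistinguishable from the no-insert control; weak activity unresolved".

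Unlike the histone experiment, this one needs a more closely matched control rather than a less handled one. Disable the fragment's −10 element by changing the −7 thymine to adenine, and assay the strains together. A reproducible drop indicates activity. If there is none, report no activity detected from that element under those conditions.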